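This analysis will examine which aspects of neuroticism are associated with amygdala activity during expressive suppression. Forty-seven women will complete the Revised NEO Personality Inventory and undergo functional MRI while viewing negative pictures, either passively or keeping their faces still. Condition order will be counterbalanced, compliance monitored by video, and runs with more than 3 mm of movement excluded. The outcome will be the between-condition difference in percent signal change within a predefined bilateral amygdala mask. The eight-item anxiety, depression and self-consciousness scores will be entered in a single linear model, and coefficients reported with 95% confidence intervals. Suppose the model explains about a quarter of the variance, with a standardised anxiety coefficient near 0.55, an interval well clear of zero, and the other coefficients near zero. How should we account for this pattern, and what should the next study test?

We will read this pattern as evidence that more anxious women show a larger suppression-minus-viewing amygdala response, by about 0.55 standard deviations per standard deviation of anxiety, with the other two facets held constant.

Could overlap among the facets have credited the wrong one? They typically correlate at roughly 0.5 to 0.6, which widens standard errors by about a third without biasing the coefficients. That cost is already included in the interval, and severe collinearity would have made it too wide to sit well clear of zero. The anxiety association therefore stands. Depression and self-consciousness add no detectable information, although intervals of roughly ±0.35 leave room for modest contributions.

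A plausible account is that keeping the face still restrains expression while leaving threat responses active, and that anxious women find this more arousing. The next study should test that account in a larger, preregistered sample, measuring skin conductance and rated effort, and adding a reappraisal condition to establish whether the association is specific to suppression.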